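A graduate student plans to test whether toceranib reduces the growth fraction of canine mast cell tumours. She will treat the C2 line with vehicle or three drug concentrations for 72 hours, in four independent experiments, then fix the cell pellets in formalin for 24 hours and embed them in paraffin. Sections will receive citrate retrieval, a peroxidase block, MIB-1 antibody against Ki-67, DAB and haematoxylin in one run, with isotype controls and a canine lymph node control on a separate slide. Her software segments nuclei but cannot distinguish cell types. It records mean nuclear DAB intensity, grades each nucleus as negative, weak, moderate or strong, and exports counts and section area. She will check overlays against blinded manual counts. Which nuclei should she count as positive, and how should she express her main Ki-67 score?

Growth fraction means the proportion of cells that are in the cell cycle, so each nucleus contributes a yes or a no. Ki-67 is present throughout the active cycle, but its amount varies, tending to be low in G1 and high around mitosis. A weakly stained nucleus can therefore belong to a cycling cell. Counting only moderate and strong nuclei would favour the later phases, and a drug that held cells in G1 could appear to remove more of them from the cycle than it really did. An H-score or mean intensity would similarly confuse how many cells stain with how darkly they stain.

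Does it matter that the software cannot recognize cell types? In a tumour biopsy it would, because eosinophils, fibroblasts and lymphocytes would enter the count. These pellets contain only C2 cells, however, and the lymph node sits on a separate slide. All intact nuclei in a pellet section can reasonably go into the denominator. Section area cannot serve that purpose, since cell size and packing may change with treatment.

Next, consider which cells reach the paraffin. Toceranib may kill some, and those that disintegrate or wash away during the 72 hours will never be scored. Her result will describe the cells remaining at harvest. That is the proper population for a growth fraction, although it cannot tell her whether a fall arose from arrest or from selective death of cycling cells. Apoptotic fragments could also be mistaken for several negative nuclei, but her blinded overlay checks should reveal this.

Could weak staining simply be background? The peroxidase block and isotype controls address that concern, while uniform fixation and a single staining run make a common threshold reasonable. Ki-67 can linger briefly after cells leave the cycle, but three days should allow much of it to clear.

We can be confident, then, that the conventional labelling index suits her question, and she should go ahead. She should count every nucleus stained above background as positive, whether weak, moderate or strong, and report these as a percentage of all intact nuclei counted. Each pellet gives one percentage, and the four independent experiments provide the replicates for comparing drug with vehicle.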